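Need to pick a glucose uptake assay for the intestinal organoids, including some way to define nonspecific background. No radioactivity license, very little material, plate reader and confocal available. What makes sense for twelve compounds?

I'd use Promega's Glucose Uptake-Glo, a luminescent 2-deoxyglucose assay sensitive enough for small samples.

1. Release organoids from the matrix, wash in glucose-free buffer, and divide evenly into white 96-well plates, with triplicates per compound and vehicle.
2. After treatment, add 1 mM 2-deoxyglucose for 10 to 20 minutes. Pilot organoid number and timing first for linearity.
3. Define nonspecific background with 50 µM cytochalasin B, and include blanks without 2-deoxyglucose.
4. Normalize to ATP in parallel wells, which also flags toxicity.

This mainly measures GLUT transport, since SGLT1 handles 2-deoxyglucose poorly. For SGLT1, use monolayers and measure phlorizin-sensitive apical glucose depletion. Confocal imaging of 2-NBDG, with its L-form 2-NBDLG as background, adds spatial information, but it can enter independently of transporters, so I wouldn't rank compounds with it.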